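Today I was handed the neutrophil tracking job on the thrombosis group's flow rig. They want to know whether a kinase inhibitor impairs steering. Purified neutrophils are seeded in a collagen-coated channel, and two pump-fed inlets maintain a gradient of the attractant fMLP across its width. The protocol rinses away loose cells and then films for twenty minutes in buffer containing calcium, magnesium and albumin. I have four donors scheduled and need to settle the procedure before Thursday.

I should keep the rinse and film in buffer as written. I would object if the cells were meant to find thrombi. In that assay, removing blood or halting flow slows neutrophils and takes away their upstream preference, probably because thrombi need arriving platelets to keep producing a signal. Here the attractant is fMLP supplied by a pump. Its source carries on after the rinse, so I have no reason to bring in whole blood.

That leaves me with a standard gradient experiment.

1. I will check the gradient with a fluorescent tracer of similar size to fMLP, confirming that it stays steady across the imaging region for twenty minutes.
2. I will split each donor's fresh cells between inhibitor and vehicle, matching solvent concentration and incubation time. Alternating the run order will keep cell age from favoring either arm.
3. After the cells attach, I will rinse gently and start both inlets, with inhibitor or vehicle in both streams. I will count cells before and after rinsing in case the drug changes adhesion.
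4. I will record at 37 °C, using the same flow rate, frame interval and channel position each time.
5. I will include a run without fMLP and another with uniform fMLP. These will show baseline movement, stimulated movement without a gradient, and any drift caused by flow.
6. With the treatment labels hidden, I will track crawling cells and calculate speed and chemotactic index, which is displacement up the gradient divided by total path length. The relevant axis runs across the channel.
7. I will summarize each condition by donor and make paired comparisons.

Before interpreting the drug, I need vehicle cells to move toward higher fMLP and the uniform control to show no sideways preference. I will report speed and direction separately, since a cell can crawl briskly and still steer badly. The buffer protocol can go ahead on Thursday.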